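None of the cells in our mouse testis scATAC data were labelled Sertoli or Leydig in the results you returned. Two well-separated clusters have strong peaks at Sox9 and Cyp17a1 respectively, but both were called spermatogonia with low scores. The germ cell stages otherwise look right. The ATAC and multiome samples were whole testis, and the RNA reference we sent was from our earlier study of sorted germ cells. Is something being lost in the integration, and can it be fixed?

The likely cause is the reference. Sorted germ cells provide no Sertoli or Leydig labels, and transfer forces every cell into an available category, hence the low scores. You can fix this without new libraries.

1. Confirm the clusters using gene activity at Wt1 and Cldn11 for Sertoli cells, and Star and Hsd3b1 for Leydig cells.
2. Add an age-matched public whole testis dataset to the reference and rerun. Alternatively, annotate your multiome RNA and use that, provided it captured both populations.
3. Leave cells scoring below about 0.5 unassigned, and check the remaining spermatogonia for mislabelled peritubular cells, endothelium and macrophages.

If you only need these two clusters, labelling them manually from markers is defensible. Either way, redo any spermatogonial peak or motif analysis that included them.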